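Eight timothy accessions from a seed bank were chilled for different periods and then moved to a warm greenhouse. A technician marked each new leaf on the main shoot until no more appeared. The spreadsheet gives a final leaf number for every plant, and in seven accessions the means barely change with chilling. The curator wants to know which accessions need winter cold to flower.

Labelling those seven unresponsive could misclassify plants that depend on cold. Consider how a count arises:

Leaves = leaves at transfer + average appearance rate × days of further leaf production.

A chilled shoot stops adding leaves because it forms a head. An unchilled timothy shoot can reach a similar total without flowering, possibly because it stalls or growth shifts to side tillers. Equal counts therefore fit opposite outcomes, and the requirement remains undetermined.

It follows that flowering must be observed directly. Chill plants at 4–6 °C in short days for 0, 2, 10, 12 and 15 weeks, ending together. Record heading dates and non-heading plants for about 100 days at 15–20 °C.

Daylength also controls heading. Use and report 16 h, since 12 h can prevent flowering and 20 h can replace cold.

Stems can elongate without flowering, so dissect doubtful apices. Calculate 100 × generative tillers / total tillers separately for main and side tillers.

Heading only after chilling means cold-requiring, earlier or fuller heading means facultative, and equally fast, complete heading means unresponsive. The evidence is limited, so include known northern and southern checks and repeat.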